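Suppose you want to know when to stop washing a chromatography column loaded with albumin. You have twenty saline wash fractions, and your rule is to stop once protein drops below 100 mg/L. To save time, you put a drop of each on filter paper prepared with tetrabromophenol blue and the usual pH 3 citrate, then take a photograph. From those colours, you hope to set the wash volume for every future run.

Your wash volume depends on seeing faint protein, and a shallow calibration can make the tail disappear early. You might defend pH 3 from the dye's pKa. Yet on paper, pH 4 can be roughly three times as responsive, even if the blank looks less yellow. So dry the dye and 100 mM citrate at pH 4 separately. That advice has a narrow evidence base, so calibrate at pH 3, 4 and 5 and compare red-channel slopes near your cutoff. Try weaker citrate as well, since too much suppresses the signal. Only then locate the last fraction above 100 mg/L.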